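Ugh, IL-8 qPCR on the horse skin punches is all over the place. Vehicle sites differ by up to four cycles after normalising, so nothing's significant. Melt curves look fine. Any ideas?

My best bet is real variation between sites. IL-8 rises steeply with minor skin damage, so shaving, scrubbing, rubbing or catching more of the needle track could give you four cycles. Unstable reference genes or uneven RNA quality come next, as horse skin is hard to homogenise.

Look at the raw Cqs first. If the references hold within about a cycle and IL-8 replicates agree, it's probably biology. Shaved and scrubbed horse skin can look normal yet have microscopic ulcers days later, so check whether the high IL-8 sites show ulcers and neutrophils on matching H&Es, if you have them. Next time, clip two or three days ahead without shaving, clean gently, centre each punch and include both untouched and prepared but uninjected skin.

If the references wander, check RNA integrity and normalise to two or three validated genes. Run a few odd samples at a tenfold dilution too: a shift well short of 3.3 cycles suggests inhibition, so dilute or clean up. If IL-8 is beyond about 33 cycles with scattered replicates, you're near the detection limit and need more template. Include no-RT controls, since a clean melt doesn't exclude genomic DNA.

Before rerunning anything, plot delta Cq by horse. If vehicle sites agree within each animal, a paired analysis or mixed model on those values may rescue the experiment. If they don't, use two or three sites per treatment next time.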